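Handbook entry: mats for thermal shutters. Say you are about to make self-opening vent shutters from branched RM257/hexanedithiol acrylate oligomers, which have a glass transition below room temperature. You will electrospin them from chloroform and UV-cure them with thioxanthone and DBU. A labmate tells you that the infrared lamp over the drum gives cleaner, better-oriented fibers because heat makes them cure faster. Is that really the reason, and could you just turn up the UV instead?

Faster curing is only a possible explanation. Warming does improve fiber definition and mesogen alignment in this formulation, but the lamp might instead speed drying, in which case solvent, feed rate and flight distance would matter more. Do not treat extra UV as a replacement for it.

1. Bring the drum surface to about 50 °C with the infrared lamp. Leaving it unheated to protect the soft fibers gives poorer mats.
2. Spin under 365 nm light at 0.4 W/cm², which is a workable curing intensity for these oligomers.
3. Make a second mat from the same solution with the infrared off. Hold all other settings constant so that any difference can be assigned to the lamp.
4. Wash both mats in dichloromethane, so that you judge the network left after soluble material is removed.
5. Inspect fiber shape by electron microscopy and alignment by polarized microscopy, because one can be good while the other is bad.
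6. Set your conditions from those images. If neither mat is usable, adjust initiator, UV and crosslink density. If the heated one is worse, reduce the temperature. Otherwise, make the shutters with the drum near 50 °C.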